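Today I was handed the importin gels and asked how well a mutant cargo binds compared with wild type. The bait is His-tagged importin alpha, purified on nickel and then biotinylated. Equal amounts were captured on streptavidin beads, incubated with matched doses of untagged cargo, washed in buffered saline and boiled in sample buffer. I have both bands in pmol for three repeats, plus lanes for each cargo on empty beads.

Can I use importin as my loading control? I would worry if it were held by its His tag through imidazole washes, because cargo binding might improve its retention, and dividing would mask some of the defect. Here it is held by biotin on streptavidin, which withstands saline washes with or without cargo. Differences in its band should reflect handling.

I will normalize as usual. I will subtract the empty-bead background from each cargo amount, divide by recovered importin, and express mutant relative to wild type at each dose.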